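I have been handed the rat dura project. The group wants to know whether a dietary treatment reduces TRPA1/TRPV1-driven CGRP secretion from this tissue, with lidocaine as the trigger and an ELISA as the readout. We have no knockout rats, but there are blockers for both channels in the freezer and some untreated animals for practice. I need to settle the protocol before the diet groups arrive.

Most people would first run a dose series and take whichever concentration gives the most CGRP, but that would not tell me what caused the release. In mouse sciatic nerve, 10 mM lidocaine works through the channels, and losing either removes over 90% of the response. At 30 mM, normal output sinks and channel-independent release, partly from internal calcium stores, makes knockouts resemble controls. Something similar could conceal my diet effect.

I cannot assume those concentrations transfer to rat dura, so I need my own calibration. I will start at 10 mM and bracket it, using fresh practice tissue for each exposure at pH 7.4. I will collect five minutes of baseline and five of stimulation, then subtract. Each concentration gets tested alone, with both blockers and without external calcium.

I want a clearly measurable response that the blockers and calcium removal both nearly abolish. Calcium dependence alone would not identify the channels. The diet groups will all get that one concentration. If none qualifies, I need a different stimulus.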